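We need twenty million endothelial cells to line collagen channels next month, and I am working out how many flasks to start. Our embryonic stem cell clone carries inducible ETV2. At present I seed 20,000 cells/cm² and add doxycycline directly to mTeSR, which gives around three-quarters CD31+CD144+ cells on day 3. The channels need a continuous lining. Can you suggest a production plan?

Secure purity first and build numbers later, because scaling up your mTeSR cultures would carry unconverted cells into the channels. Raise seeding to 100,000–300,000 cells/cm² for next-day near-confluence. Induce for three days with 1 µg/mL doxycycline in DMEM/F12 alone, since even adding insulin costs purity. The population will shrink, then rebound after replating in endothelial growth medium. Provisionally budget four endothelial cells per input cell by day 5, meaning five million starting cells plus a margin. Outcomes differ among labs, so verify purity and yield against mTeSR in one plate first.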